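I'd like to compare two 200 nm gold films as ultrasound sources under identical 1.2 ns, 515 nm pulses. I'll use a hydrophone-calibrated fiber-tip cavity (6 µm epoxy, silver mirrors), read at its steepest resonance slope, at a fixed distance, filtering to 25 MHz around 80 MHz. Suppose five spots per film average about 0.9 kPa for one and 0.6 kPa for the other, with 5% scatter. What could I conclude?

Let's take the epoxy's view. It rests at its operating point, is squeezed for nanoseconds, and relaxes long before the next pulse. Could the stronger pulse push it off the linear slope? With a modulus of a few gigapascals, 0.9 kPa gives a strain of roughly 3 × 10⁻⁷, moving the resonance by around a picometre or less. A short silver cavity has a resonance nanometres wide. Even if the unfiltered pulse is ten times stronger, we remain far from compression, which would in any case shrink the apparent difference.

The cavity feels the whole pulse, but we keep only about 68–93 MHz. Distance, water attenuation and detector response are shared, so they cancel in the ratio, as does the hydrophone's calibration factor. With 5% scatter over five spots, the ratio has a standard error of about 3%, far below the observed gap.

We can conclude that the first film produces about 1.5 times the pressure of the second in this band, with a rough 95% interval of 1.4–1.6, or about 2.25 times the acoustic intensity. That applies to these two films under this illumination, and does not by itself establish their total broadband output or why they differ.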